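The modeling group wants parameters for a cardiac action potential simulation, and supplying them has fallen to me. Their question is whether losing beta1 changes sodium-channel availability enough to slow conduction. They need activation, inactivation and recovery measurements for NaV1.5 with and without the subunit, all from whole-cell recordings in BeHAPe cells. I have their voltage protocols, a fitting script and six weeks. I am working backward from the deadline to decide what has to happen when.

It is tempting to transfect tomorrow, prepare the cells like HEK293 and save my effort for the fitting. That could leave me with nothing to fit. Fresh medium and trituration cause BeHAPe cells to form blebs that can make gigaohm seals impossible, and beta1 will not rescue them. The medium therefore sets my start date.

1. I will grow a culture to confluence in IMDM with 10% serum and keep it a further week. Its medium, filtered at 0.22 µm, goes to 4°C. Harvesting earlier is untested.
2. While waiting, I will enrich the bigger diploid cells by forward and side scatter, without Hoechst, which is toxic to them.
3. I will reverse-transfect both conditions with GFP, expecting around 30% to express it.
4. At 24 hours, I will release the cells with Versene and use conditioned medium for both washing and resuspension.
5. They go straight through 10 µm nylon mesh, followed by only the lightest pipetting. Our 40 µm strainers would let clusters through.
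6. I will seed numerous 35 mm plastic dishes at several low densities, still in conditioned medium.
7. Recording follows 12–16 hours later, at most 24, and 36–48 hours after transfection.
8. Dishes enter bath solution singly. Good morphology lasts about half an hour, so sealing, settling and the voltage protocols must fit inside it, even if that means one cell per dish.
9. I will patch smooth, similarly fluorescent cells with 1.5–2 MΩ pipettes, accepting 5–10 pF, 1–12 nA, access below 6 MΩ and compensation over 90%.

The modelers can use my gating parameters, but my expression-selected current densities cannot tell them about trafficking.

This handling is a partial fix based on one laboratory's observations, with the clearest support for conditioned medium and low shear. I will run a pilot before promising cell numbers. Widespread blebs will send me back to the medium, the pipetting and the bath clock.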